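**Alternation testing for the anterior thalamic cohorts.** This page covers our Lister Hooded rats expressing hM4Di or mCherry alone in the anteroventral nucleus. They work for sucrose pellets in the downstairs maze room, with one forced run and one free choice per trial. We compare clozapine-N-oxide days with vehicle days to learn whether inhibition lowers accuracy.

Scores reflect memory for both places and physical arms, so arm recognition can conceal partial silencing.

1. Run rotated sessions alongside standard ones, because wiping leaves visual and tactile cues.
2. Pretrain rotation drug-free for at least four sessions, to remove novelty.
3. Between sample and choice, rotate the cross maze 90° or 180°, varying angle and direction unpredictably, so arm identity becomes unreliable.
4. Keep the start south, north blocked, and delays matched, so the tasks remain comparable.
5. Reward the room location opposite the sample, since location defines success.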